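Where does the error go when an analysis holds the wrong thing constant? In fitting free energy curves to simulations, setting the noise equal to sampling error leaves no room for the model's own imperfections. The fit compensates by making the curve too rough.

In lineage tracing, locking a cell family tree obtained by simple clustering and re-estimating its branch lengths can greatly exaggerate growth. The likely, though untested, reason is that misplaced cells can be accommodated only by earlier divisions. In both fields, the error surfaces in a quantity that was allowed to vary.

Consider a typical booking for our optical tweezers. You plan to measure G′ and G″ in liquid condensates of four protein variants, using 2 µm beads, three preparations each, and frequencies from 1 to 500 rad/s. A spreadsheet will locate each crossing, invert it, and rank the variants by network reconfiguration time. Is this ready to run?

The spreadsheet holds something constant as well: it sets the number of relaxation modes at one. That choice corresponds to the fixed noise or locked tree, and your reported time takes up the error.

Condensates often have a fast conformational mode alongside the network mode. Their crossover time is then too short, and it lies nearer the fast time when the fast-to-slow viscosity ratio exceeds roughly 0.25. A variant with a sluggish network could be ranked quickest.

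Keep the booking, but change the analysis. Fit G′ and G″ jointly to two Maxwell components, retaining one only where it suffices. Check that the viscosities sum to G″/ω at low frequency and that your sweep includes the inverse of the slower time. Rank by that slower time, bootstrap over preparations, and leave variants unranked where their differences fall within the uncertainty.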